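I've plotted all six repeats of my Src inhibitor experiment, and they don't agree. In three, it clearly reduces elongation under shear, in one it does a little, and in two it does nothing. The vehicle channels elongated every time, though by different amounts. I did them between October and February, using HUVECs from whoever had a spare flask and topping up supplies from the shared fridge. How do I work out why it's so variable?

My first suspect is the inhibitor stock, with HUVEC donor and passage a close second.

1. Plot the effect relative to vehicle by date, noting the aliquot, cells and medium lot. A decline over time suggests degraded drug, while grouping by flask suggests the cells.
2. Make fresh inhibitor in dry DMSO and freeze single-use aliquots. Compare old and fresh on the same cells, measuring elongation and blotting for a Src substrate, such as phospho-paxillin Y118.
3. If only fresh drug works, it was the stock. If both suppress phosphorylation, compare donors side by side. If neither does, check the dose and pretreatment time.

Then run three repeats with your own banked HUVECs at passages 2 to 5, matched confluence and one lot of serum and supplement. Keep all six originals in your record.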